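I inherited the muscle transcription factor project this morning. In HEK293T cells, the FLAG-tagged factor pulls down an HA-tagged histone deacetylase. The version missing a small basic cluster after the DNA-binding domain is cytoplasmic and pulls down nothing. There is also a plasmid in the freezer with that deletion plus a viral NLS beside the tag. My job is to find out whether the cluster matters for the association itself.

I should mutate just the third residue of the cluster's four-residue NLS core, since importin usually tolerates that. I'll make alanine and a milder replacement, without any extra signal, image both, and compare their co-IPs with wild type and the deletion. Staying nuclear while losing the deacetylase would indicate a job beyond transport. Keeping it would clear only those substitutions. The freezer plasmid is tempting, but its viral signal is another basic cluster and might fill in during binding, wherever it sits. Rescue alone would leave me writing "unresolved."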